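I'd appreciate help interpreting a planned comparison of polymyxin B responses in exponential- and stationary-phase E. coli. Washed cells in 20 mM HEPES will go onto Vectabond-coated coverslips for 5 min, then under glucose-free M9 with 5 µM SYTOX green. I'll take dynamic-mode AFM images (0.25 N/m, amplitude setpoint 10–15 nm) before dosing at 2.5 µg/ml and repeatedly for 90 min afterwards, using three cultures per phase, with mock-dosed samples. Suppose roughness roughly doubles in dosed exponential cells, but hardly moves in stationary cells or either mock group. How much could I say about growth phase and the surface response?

The glucose-free M9 is the detail that shapes the interpretation. Freshly washed exponential cells carry over reserves and active envelope machinery, whereas stationary cells arrive already starved and have nothing to restart on. That difference is part of what growth phase means, and both groups get the same medium, so the comparison is fair. The flat mock traces also make repeated tapping, the coating and 90 minutes without carbon unlikely causes of the roughening by themselves.

You could say that, without added carbon, 2.5 µg/ml polymyxin B roughly doubles the surface roughness of exponential-phase cells within 90 minutes, while stationary-phase cells show little change. Use the same patch size and curvature correction throughout, and compare the dosed-minus-mock change between phases with the three cultures as your replicates. SYTOX will show whether roughening precedes inner membrane permeabilisation.

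The result would not tell you whether stationary cells are spared by their envelope structure or by their low metabolic activity. Supplying glucose to stationary cells at dosing is the natural next experiment, since prompt roughening would favour metabolism.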